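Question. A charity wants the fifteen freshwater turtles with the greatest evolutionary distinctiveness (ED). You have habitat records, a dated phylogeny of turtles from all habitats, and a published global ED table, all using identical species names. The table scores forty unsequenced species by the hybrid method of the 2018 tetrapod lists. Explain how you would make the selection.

Model answer. Synonyms often spoil merged datasets, but these sources already agree on names.

The weakness is that predictions sit beside directly calculated values. A predictor that suits one class of cases can carry that class's characteristics into another. In molecular simulation, for example, a correction that works for small alcohols makes glucose bind water too weakly.

The hybrid is nearly unbiased on average for species removed from trees at random, but turtles that really lack sequences are probably not a random sample. Many of its turtle scores appear inflated, while tree-derived scores hold up, so simple sorting could displace deserving species. Because labs obtain different results, this needs verifying.

I would therefore impute positions and recalculate, instead of ranking both kinds of score together. With the molecular topology fixed and missing species constrained to genus or family, I would sample complete dated trees using PASTIS and MrBayes, then calculate fair-proportion ED on each. Median log(old/new), taken separately for imputed and tree-derived species, should reveal any bias. Finally, I would rank by median ED, filter to freshwater species only then, and report how often each reaches the fifteen.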